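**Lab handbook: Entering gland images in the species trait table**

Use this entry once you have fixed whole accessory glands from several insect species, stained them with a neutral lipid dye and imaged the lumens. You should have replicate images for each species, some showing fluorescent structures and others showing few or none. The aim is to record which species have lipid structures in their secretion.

An intact gland wall can exclude dye in one species while its relatives stain well.

1. Record whole-gland negatives as unknown, because replicates share any barrier.
2. Puncture more glands and restain. This is the decisive step, as dye now touches the secretion.
3. Image near the opening, checking that contents remain, since emptied glands also look dark.
4. Add a chemically different dye and differential interference contrast imaging to catch structures the first dye misses.
5. Record absent only if all checks are negative. Lipid-stained luminal structures mean present, and other outcomes stay unknown.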